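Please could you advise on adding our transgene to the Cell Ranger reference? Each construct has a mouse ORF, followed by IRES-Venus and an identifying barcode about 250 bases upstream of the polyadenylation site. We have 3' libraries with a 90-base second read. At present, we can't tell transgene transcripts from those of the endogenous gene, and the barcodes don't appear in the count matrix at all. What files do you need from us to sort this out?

Please send us:

1. The annotated plasmid maps (GenBank is ideal), complete through the polyadenylation site.
2. A spreadsheet matching barcodes to ORFs, with the constant flanking sequences.
3. The FASTQs and Cell Ranger output for one sample, including the BAM and web summary, plus an untransduced control if available.
4. Your genome reference, Cell Ranger version and kit chemistry.

We would add the shared IRES-Venus and downstream sequence as one extra contig, annotate it as an exon in the GTF, and rebuild with cellranger mkref. The ORFs should stay out, because duplicating them creates ambiguous alignments. Your reads mostly fall within a few hundred bases of the poly(A) tail, so the new feature will report the transgene, while the mouse gene's counts will be almost entirely endogenous.

The barcodes need separate counting, since Cell Ranger discards reads that map equally well to several near-identical constructs. We would search read 2 for the flanking sequence, match the adjacent barcode (allowing one mismatch if the designs are distinct enough), and count UMIs per cell.

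Your barcode is well placed, but only some 90-base reads will span it. If too few cells get assigned, the fix is a targeted PCR using a primer just upstream of the barcode and the Read 1 primer, so please keep your leftover amplified cDNA.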